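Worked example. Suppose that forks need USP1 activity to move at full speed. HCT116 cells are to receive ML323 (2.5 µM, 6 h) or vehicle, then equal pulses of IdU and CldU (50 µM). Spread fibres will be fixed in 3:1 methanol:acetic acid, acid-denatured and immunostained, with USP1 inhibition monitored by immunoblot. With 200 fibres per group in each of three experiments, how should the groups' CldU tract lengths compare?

Tract length reflects the distance a fork travels during the pulse, scaled by how far the DNA stretches on spreading. Both groups share the analogues, pulse times, fixation and staining, and ML323 has no obvious reason to alter the stretching of deproteinised DNA, so those factors should cancel.

Altered origin firing or termination might not cancel, because forks active for only part of the pulse leave short tracts at normal speed. Measuring CldU only where it continues from an IdU tract, and excluding merged forks, makes this bias small.

ML323 could also affect forks through another target. To overturn the prediction, that effect would have to speed forks enough to offset USP1 inhibition, which is unlikely for a fairly selective inhibitor at 2.5 µM for six hours. Increased ubiquitinated PCNA or FANCD2 on the immunoblot would confirm inhibition, although it would not prove that all slowing arose through USP1.

Given the stated requirement for USP1, CldU tracts should be shorter with ML323 than with vehicle across the three experiments. With inhibition maintained through both pulses, IdU tracts should shorten too, leaving the CldU to IdU ratio roughly unchanged.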